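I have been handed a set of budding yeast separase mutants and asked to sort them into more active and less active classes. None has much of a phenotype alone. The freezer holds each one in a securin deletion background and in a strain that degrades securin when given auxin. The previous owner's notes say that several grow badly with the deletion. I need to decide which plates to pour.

I can't sort anything from the deletion results. Securin both inhibits separase and helps it enter the nucleus and become active, and pds1Δ can be sicker with either class of allele.

Nor should I treat the auxin strain as a deletion on demand. A degron can leave a tenth to a fifth of the protein, and the cells may then suffer from too much separase activity. Presumably the remainder activates the enzyme but cannot hold it back, though that is unproven. Assuming a shortage would make me swap every label.

My first plate therefore needs the degron strain with a centromeric wild-type ESP1 plasmid beside the same strain with empty vector. I'll spot dilutions at 25°C with and without 500 µM indole-3-acetic acid, adjusting the dose until the vector control grows poorly but visibly.

If added ESP1 hurts, I'll call alleles that improve growth less active and those that worsen it more active. If it helps, I can't use that rule, and if it does nothing, I have no calibration yet.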